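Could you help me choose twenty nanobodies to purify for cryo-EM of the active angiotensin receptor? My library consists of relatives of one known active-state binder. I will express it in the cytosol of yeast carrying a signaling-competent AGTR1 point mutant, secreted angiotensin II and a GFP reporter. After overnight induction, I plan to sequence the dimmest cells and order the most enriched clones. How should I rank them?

Settle which tail to sequence first, because your best candidates may be bright. In this yeast system, cytosolic active-state nanobodies boost agonist-driven output about two- to tenfold or more while leaving basal output alone, even though they occupy the G protein pocket. One against the adenosine A2A receptor inhibits instead.

Express your parent binder and an irrelevant nanobody separately, and compare density-corrected GFP at zero, intermediate and maximal agonist. If nothing shifts, verify expression and agonist response, then sequence both tails separately. Otherwise, pick your twenty from the tail the parent moves toward.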